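Dear colleague,

A microbiologist would naturally assume that an unchanged growth rate means untroubled bacteria. Yet an additive can raise their maximal rate while lowering their apparent affinity for food, leaving the measured rate much the same. Repeating that measurement won't help, because a combined figure hides its components however precise it becomes.

I thought of this on reading your plan.

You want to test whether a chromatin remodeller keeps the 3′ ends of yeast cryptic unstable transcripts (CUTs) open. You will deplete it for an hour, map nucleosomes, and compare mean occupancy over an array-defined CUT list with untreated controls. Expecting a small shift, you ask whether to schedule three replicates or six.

Your mean also has components, here subsets of loci, although yours need only dilute each other. About a fifth of array-defined CUTs, probably including misclassified stable RNAs, are unconfirmed by RNA-seq, and they dominate the 3′ nucleosome dip. I suspect that any shift could be theirs too. Six replicates might then establish a small "CUT effect" that belongs to other transcripts.

Before fixing the number, retest each entry for its defining accumulation without the nuclease Rrp6. Use replicated, strand-specific RNA-seq from matched wild-type and rrp6Δ cells, requiring a sustained rise of roughly twofold and leaving faint entries undecided. Profile confirmed and unconfirmed entries separately in a pilot, and choose your replication from the variability of the confirmed set.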